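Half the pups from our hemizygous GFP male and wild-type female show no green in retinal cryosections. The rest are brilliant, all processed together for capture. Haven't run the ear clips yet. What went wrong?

Probably nothing went wrong. A hemizygous male passes the transgene to half his offspring on average, so with a wild-type mother you expect half the pups to have no GFP. Brilliant littermates processed alongside them show that your preparation preserves the signal.

Run the ear clips with GFP primers and an internal control amplicon, so that a failed reaction isn't scored as wild type. Include the father's DNA, a known wild type and water. Meanwhile, go ahead and capture from the bright retinas, since prepared slides shouldn't wait on the PCR. Keep a few negative sections as autofluorescence controls.

Only a dark pup that genotypes positive needs following up. In that case, recheck its identity, then stain a fixed section with anti-GFP to distinguish weak fluorescence from absent expression.

For the next litter, genotype before sectioning, or check the freshly dissected eyes briefly under a fluorescence stereoscope if the line is bright enough. Plan on about twice as many pups as you need positives.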